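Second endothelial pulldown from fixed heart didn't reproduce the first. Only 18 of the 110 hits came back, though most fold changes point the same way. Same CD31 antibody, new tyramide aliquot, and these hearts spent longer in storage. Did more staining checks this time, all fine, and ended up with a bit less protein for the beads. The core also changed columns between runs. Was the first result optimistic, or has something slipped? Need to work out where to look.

The first list was probably somewhat optimistic, and the second run may also be weaker. Agreement in direction suggests real signal, and hits near a cutoff often fail to repeat. Plot the two runs' fold changes for all shared proteins. Modest shrinkage among the 110 is expected, but weaker enrichment of CD31, VE-cadherin and other endothelial markers suggests something slipped.

I'd look first at why you had less protein. If the extra checks just used up sections, cut more next time or lyse the checked ones too. Sections developed with ABC and Deep Space Black remain usable after an hour at 99°C in 4% SDS with 1% deoxycholate, probably because the avidin denatures. Confirm recovery against unstained heart, especially with other stains or milder lysis.

Storage comes next, especially if it was in fixative, since continued crosslinking reduces extraction. Try an hour at 95°C in 2% SDS with 300 mM Tris, pH 8, plus sonication. The tyramide is less likely given the staining, though a saturated stain can hide a decline. For the column, ask the core for their standard runs before and after the change.

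A streptavidin blot of both lysates at equal protein loading is the quickest bench test. Weaker signal implicates labeling or extraction, while equal signal points to input amount, capture or chromatography.

If those checks pass, analyze both experiments together with batch as a factor. Otherwise, repeat with matched storage and input.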